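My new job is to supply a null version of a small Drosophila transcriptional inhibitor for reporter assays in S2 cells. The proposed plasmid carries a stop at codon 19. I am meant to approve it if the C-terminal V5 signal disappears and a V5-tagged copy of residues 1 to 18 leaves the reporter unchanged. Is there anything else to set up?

Assay the codon 19 plasmid itself, peptide unfused and downstream sequence retained, beside wild type, empty vector and a matching codon 2 stop. I'll repeat that independently and blot the codon 2 construct for downstream initiation.

The proposed checks would pass an active allele of Puumala virus NSs: on a plasmid, its codon 21 stop retains full reporter inhibition, probably through the leftover peptide, despite absent bands and an inactive tagged fragment. My fly construct could do likewise. I'll label it a truncation and approve it as null only if it behaves like the allele making no product.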